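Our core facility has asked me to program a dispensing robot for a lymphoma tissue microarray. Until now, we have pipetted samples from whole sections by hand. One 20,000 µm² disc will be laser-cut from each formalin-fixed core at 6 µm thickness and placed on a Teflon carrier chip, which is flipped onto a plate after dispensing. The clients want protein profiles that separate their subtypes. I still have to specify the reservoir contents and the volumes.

Each protein identification comes from peptides that survive extraction, digestion and contact with surfaces. On ordinary robot plates, wall losses matter enough to justify dodecyl maltoside (DDM). On this carrier, the reaction hangs from a small spot of Teflon, whether a robot or a person dispensed it. There is probably little for DDM to rescue, and I expect it to shorten the protein list even in small amounts.

My reservoir will therefore hold only 25 mM triethylammonium bicarbonate in water. I will program 13 µL per disc, although the robot could go much smaller, because exposed drops lose around 0.13 µL each minute. The flipped chip goes over a prechilled plate for 40 minutes at 90 °C with the heater lid off. After five minutes of cooling, each drop receives 2.5 µL of 10 ng/µL trypsin/Lys-C and digests suspended at 37 °C for an hour.

Because findings conflict across laboratories, my acceptance run will include six matched discs each at zero and 0.02% DDM. I will search the groups apart and compare identifications, scatter and missed cleavages before locking the script.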